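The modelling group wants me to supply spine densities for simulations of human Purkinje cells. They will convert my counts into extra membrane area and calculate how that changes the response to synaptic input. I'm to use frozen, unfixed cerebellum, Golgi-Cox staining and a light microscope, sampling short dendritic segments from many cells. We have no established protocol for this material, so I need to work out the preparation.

Every spine that fails to stain becomes missing membrane in their model. They will have no way to spot that in a spreadsheet, so I have to deal with it at the jar.

A warm incubation is tempting, but in this tissue spines scarcely appear at 37 °C. A month at room temperature also limits my choice of cells, yielding around a quarter of the neurons seen close to freezing. Finding some long dendrites wouldn't reassure me, because those turn up even when much else is invisible.

Perhaps the thawed tissue breaks itself down in the warmth, or perhaps the deposits form differently, given that the solution also fixes it. The improvement with cold holds regardless. My procedure will be:

1. I'll thaw the blocks and trim them to slabs 3 mm thick.
2. I'll submerge them in 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride. This is toxic, so I'll use the hood, gloves and a hazardous waste bottle.
3. I'll keep the jar in darkness in an ice-water bath and arrange weekend top-ups of ice. This is the step to protect. Settling for 4 °C would cost me about a fifth of the neurons.
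4. I'll exchange the solution on days 1, 8, 15, 22 and 28.
5. I'll take the slabs out on day 30, then develop, section and count. Day 15 would offer a similar number of cells, but with fewer branches and spines, which are exactly what I need.

What do I give up? Besides the month, my maximum visible reach will be some 15% below room-temperature staining and 30% below 37 °C. I'll tell the modellers not to treat the end of a stained branch as its true tip.

They have asked for densities on short segments from many cells, so the trade suits us. I'll stain everything on ice.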